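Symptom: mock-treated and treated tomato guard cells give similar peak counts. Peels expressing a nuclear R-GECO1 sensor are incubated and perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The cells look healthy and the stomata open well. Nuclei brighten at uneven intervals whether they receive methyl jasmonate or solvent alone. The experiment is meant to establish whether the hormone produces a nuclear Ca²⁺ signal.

As little as 20 µM external CaCl₂ can set off repeated Ca²⁺ rises in Arabidopsis guard cell nuclei, and 50 mM KCl does not prevent them. If tomato behaves similarly, your bath is stimulating both groups. Subtracting a mock trace will not help, because the rises are irregular. They also lift the baseline, making true responses look smaller. The remedy is to leave CaCl₂ out during recording.

1. Test the diagnosis. The effect is known from one laboratory and one sensor, so image tomato peels with and without CaCl₂ for the entire recording period, including a solvent switch. Traces without calcium should be flat. If they are not, look for calcium left in the chamber or tubing, and for drifting focus.
2. Continue to open stomata in the complete buffer, allowing three hours in light.
3. Perfuse each mounted peel with 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. No chelator is required. Start promptly, since long calcium withdrawal could weaken responses.
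4. Acquire a frame every ten seconds for five minutes.
5. Introduce methyl jasmonate or solvent in this same solution and image for 45 minutes. Verify that wild-type cells can still respond, using 20 µM abscisic acid as a reference if necessary. If the hormone needs external calcium, compare hormone plus restored calcium against restored calcium alone.
6. Apply 100 mM CaCl₂ for the last five minutes. A silent nucleus counts as a nonresponder only if this shows that its sensor works.
7. Compute y = (F − F₀)/F₀, with F₀ averaged over the 30 baseline frames. Count excursions that rise and fall by at least 0.5, checking that cutoff against your noise. Report the area too, adding (y₁ + y₂)(t₂ − t₁)/2 for every pair of neighboring frames.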